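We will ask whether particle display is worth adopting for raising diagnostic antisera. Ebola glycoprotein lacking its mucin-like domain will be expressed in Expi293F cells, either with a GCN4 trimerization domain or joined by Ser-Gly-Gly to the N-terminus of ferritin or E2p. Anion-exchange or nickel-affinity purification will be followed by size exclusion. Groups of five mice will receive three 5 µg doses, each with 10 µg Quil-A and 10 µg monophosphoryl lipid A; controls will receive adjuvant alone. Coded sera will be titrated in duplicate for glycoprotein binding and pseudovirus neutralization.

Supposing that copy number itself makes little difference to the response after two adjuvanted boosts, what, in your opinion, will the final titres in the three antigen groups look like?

Let's start with where particle display works best. It gives its largest gains with small or weakly immunogenic antigens, and ferritin also suits trimeric viral spikes whose C-termini can meet at its threefold axes. We are therefore relying on an antigen that folds independently, fits the scaffold and leaves room for improvement. Mucin-deleted Ebola glycoprotein is a secreted trimer with its C-termini at the base, so the geometry is reasonable. It is also already a large, foreign protein, and we are giving it three times with strong adjuvants.

Could the short tether damage its fold? To change our answer, it would have to spoil a large share of the neutralizing epitopes specifically on the particles. Both scaffolds offer threefold attachment sites, the membrane-proximal end provides some flexibility, and secretion and size exclusion remove much grossly misfolded material. Subtle damage remains possible, but wholesale loss is unlikely. Comparable binding of a conformational antibody such as KZ52 to all three preparations would be a quick check.

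Next, we should consider what 5 µg contains. If that is total protein, the scaffold takes up roughly a quarter to a third of each particle dose. We would probably need a severalfold shortfall to move boosted titres appreciably, so this is too small to matter much. Antibodies to scaffolds or GCN4 also need not distort the comparison, provided we coat plates with glycoprotein lacking those additions.

Under our supposition, we should expect high, overlapping binding titres in all three antigen groups, with lower and more variable neutralization titres that are also broadly similar. Adjuvant-only sera should stay at background. Differences of roughly two- to threefold could easily be scatter among five mice. That outcome would give us little reason to adopt particles for diagnostic antisera on this schedule, and we would keep the simpler trimer.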